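Anyone sizing purified gene delivery particles by light scattering would expect the main peak to represent individuals. In plain buffer it can represent clusters several times wider, probably held together by surface sugars once purification has removed serum proteins.

Likewise, one fluorescent spot in a cell can contain several silica nanoparticles, even under a super-resolution microscope, so counting spots understates uptake. In each case, neighbours too close to distinguish are reported as one individual with their combined material.

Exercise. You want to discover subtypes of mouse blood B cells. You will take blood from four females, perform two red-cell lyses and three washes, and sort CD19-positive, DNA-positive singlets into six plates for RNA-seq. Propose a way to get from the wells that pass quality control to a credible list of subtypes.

Solution. The well, like the peak or spot, is assumed to describe an individual, so a hidden neighbour's material will look like that individual's own. A red cell adds no nucleus for the gate to detect but can add abundant globin RNA, creating a false B-cell subtype.

Allow for globin in roughly 40% of passing wells despite the cleanup. This figure is provisional, and co-sorting is only the probable cause. Average log(normalised counts per million + 1) across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt for each well, and define tiers at the histogram's valleys. Keep identifiable B cells with sufficient non-globin reads, and test markers with tier as a covariate. Accept subtypes that don't follow the tiers and that remain among globin-free wells.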